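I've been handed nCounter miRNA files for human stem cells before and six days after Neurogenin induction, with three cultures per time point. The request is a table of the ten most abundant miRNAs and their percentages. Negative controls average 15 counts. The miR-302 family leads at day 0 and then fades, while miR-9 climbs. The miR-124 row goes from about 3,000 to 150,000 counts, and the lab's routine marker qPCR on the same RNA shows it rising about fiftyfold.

Can I trust the total I'm about to divide by? It goes wrong when an abundant species fails to register, as miR-124 can on the human v1 kit even in neurons full of it. Every other percentage is then inflated, and I would have to estimate the missing counts from qPCR ratios to miRNAs measured well on both platforms.

Here, though, miR-124 is far above background on both days, and its fiftyfold rise matches the qPCR. The panel is tracking it. The other miRNAs I'd expect, miR-302 early and miR-9 later, are present too. There is no failed reading to replace and no reason to order more assays.

I'll do the ordinary analysis. I'll normalize each lane to its positive controls, set aside probes at background and sum the endogenous miRNA counts. Each percentage is 100 × that miRNA's count divided by the sample's sum. Then I'll average the three cultures for each day and list the top ten with their variation, describing the values as shares of counted miRNA.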